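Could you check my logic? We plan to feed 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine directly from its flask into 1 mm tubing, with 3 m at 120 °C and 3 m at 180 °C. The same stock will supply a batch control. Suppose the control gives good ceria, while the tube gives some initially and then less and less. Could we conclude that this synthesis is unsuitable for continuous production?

Most people would first suspect bad precursor, but a successful control from the same stock would exclude that.

Consider instead that your measurement combines two things, making a solid and transporting it out of a confined space. Whenever a product can pile up on its way to the collector, successful formation can look like failure, and the shortfall grows with time. Your ceria has metres of hot, narrow tubing to negotiate, and this mixture causes blockages when it travels unaccompanied. A fading output would therefore count only against single-phase feeding. Rejecting flow altogether would throw away a route about twenty times as productive as a small batch.

The fair test is to co-feed water and let it turn to steam. You couldn't deduce this from the recipe, and both bath temperatures seem to forbid it, but it keeps the channel open. Probably the steam drives the organic phase forward as droplets, in which the crystals continue to grow.

Bring precursor at 2 mL/min and water at 1.5 mL/min together in an unheated T-fitting, and add 3 m of cooling after your heated zones. Use no back-pressure regulator, which could take away the helpful boiling. Anchor the open outlet in a vented receiver behind a hood shield. Then judge the synthesis on timed fractions, looking for a steady 16 mg/min or so of washed powder.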